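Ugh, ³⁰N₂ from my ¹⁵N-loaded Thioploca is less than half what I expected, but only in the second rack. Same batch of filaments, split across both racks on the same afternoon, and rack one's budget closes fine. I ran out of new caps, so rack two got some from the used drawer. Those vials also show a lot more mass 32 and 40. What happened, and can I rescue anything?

The used caps almost certainly leaked. Masses 32 and 40 are oxygen and argon, so air got in, and previously pierced septa would also let your ³⁰N₂ out. If oxygen entered during the incubation, it may have suppressed nitrate reduction too, which matters for what you can rescue.

I'd work through it in this order:

1. Inspect the septa for old punctures and plot ³⁰N₂ recovery against mass 40. The most argon should go with the worst recovery. Argon is the better leak marker because filaments and sulfide consume oxygen.

2. Check the calculation. Air adds ²⁸N₂, so using isotope ratios with an assumed N₂ content understates the label. Recalculate excess ³⁰N₂ from each vial's measured total N₂, which may recover part of the gap. Ask the operator whether oxygen was scrubbed, since it can form NO in the source and inflate mass 30.

3. Measure what remains in the vials, including nitrite, ¹⁵N-ammonium and nitrate after freezing and thawing to release the internal store. If these match rack one at the same time points, the filaments behaved normally and you simply lost gas. More leftover nitrate points to inhibition as well. This works provided the vials were killed on schedule.

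4. Keep any vials whose argon and oxygen fall within rack one's range, applying that cutoff regardless of their ³⁰N₂. For the others, the dissolved products are usable if step 3 shows normal activity, and you can estimate N₂ by difference if you label it as such.

I wouldn't scale the gas values up using argon, because you don't know when the leaks occurred or whether gas moved equally in both directions. Take your rate from rack one, and repeat rack two only if it held a unique treatment or essential replicates.

Next time, use new caps, store the vials inverted under water, and include a helium blank and a ³⁰N₂ standard in each rack. If any rack two vials are still unmeasured, run them now, as they are still leaking.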